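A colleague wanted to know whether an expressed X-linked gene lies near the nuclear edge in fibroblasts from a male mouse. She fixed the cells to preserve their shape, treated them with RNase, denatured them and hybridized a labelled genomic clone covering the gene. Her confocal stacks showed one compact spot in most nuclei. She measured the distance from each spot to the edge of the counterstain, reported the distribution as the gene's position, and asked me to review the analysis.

One spot per nucleus deserves a second look when the probe detects RNA. Transcripts can accumulate away from their source, so an RNA focus can stand in for an allele only after DNA FISH has shown that the two coincide in that tissue.

Here, however, the cells were treated with RNase and denatured before hybridization. The probe is bound to the gene's own DNA, and one spot is what a male cell's single X chromosome should give. Her reading is right, and no second hybridization is needed. I went through the usual steps of the analysis.

1. Confirm that the pixel size and z-step in the image files match the acquisition settings, so that all coordinates are in micrometres.
2. Segment each nucleus in three dimensions from the counterstain, using the same rule throughout. Exclude nuclei that overlap or are cut off by the stack.
3. Find the centre of each spot. Handle close doublets consistently, since a replicated locus can appear as a pair.
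4. Calculate d = √(Δx² + Δy² + Δz²) from that centre to the closest point on the nuclear surface. Include the top and bottom surfaces, which are often the closest in flat fibroblast nuclei.
5. Compare the distances with those of random points placed within the same nuclei, because much of a flat nucleus is near an edge anyway.
6. Report the whole distribution, along with the numbers of nuclei and independent cultures.

These steps use only the stacks she already has. I told her to go ahead and keep the figure labelled as the distance from the gene to the nuclear edge.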